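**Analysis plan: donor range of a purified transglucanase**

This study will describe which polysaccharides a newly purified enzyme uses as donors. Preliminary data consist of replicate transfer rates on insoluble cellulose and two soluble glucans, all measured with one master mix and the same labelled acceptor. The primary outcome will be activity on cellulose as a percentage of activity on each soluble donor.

Before calculating this outcome, we will titrate bovine serum albumin from 0 to 10% on every donor, at fixed cellulose loading. Routine 0.1% can leave cellulose activity strongly depressed, probably through enzyme sticking to fibres, whereas roughly 3% can selectively raise it.

To check that explanation at each concentration, we will incubate enzyme on cellulose overnight without acceptor, elute it, and express its soluble-donor activity relative to a matched control lacking cellulose.

We will report the outcome at the lowest concentration giving near-maximal cellulose activity, specifying that concentration.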